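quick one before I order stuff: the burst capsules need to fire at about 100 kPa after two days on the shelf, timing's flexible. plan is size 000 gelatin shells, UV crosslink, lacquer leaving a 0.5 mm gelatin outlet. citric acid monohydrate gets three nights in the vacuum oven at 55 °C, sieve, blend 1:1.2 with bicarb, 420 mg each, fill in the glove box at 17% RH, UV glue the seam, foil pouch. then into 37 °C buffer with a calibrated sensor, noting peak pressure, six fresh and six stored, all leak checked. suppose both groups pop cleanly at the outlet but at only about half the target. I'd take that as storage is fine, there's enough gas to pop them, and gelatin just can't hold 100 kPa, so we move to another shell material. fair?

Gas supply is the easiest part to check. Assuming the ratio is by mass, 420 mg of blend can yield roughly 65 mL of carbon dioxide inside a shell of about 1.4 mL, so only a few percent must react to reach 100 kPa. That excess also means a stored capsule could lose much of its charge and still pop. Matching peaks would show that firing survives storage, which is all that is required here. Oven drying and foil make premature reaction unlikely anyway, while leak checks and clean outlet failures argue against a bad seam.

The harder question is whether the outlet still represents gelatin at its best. Bare gelatin softens in 37 °C buffer, so the longer pressure takes to build, the weaker the outlet is likely to be. Could the preparation be slowing the reaction? Lacquer admits little water, and the oven removes the acid's own. The size of that effect comes from a small amount of experimental data rather than from calculation: dried acid pressurizes more slowly and can more than halve burst pressure.

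The planned controls would all look reassuring. Fresh and stored groups share the dried acid, so they can agree while both are weak. Leak checks test seals, a softened outlet can still pop cleanly, and an accurate peak reading says nothing about the time taken to reach it.

Do not switch materials yet. Make the six fresh and six stored capsules with undried monohydrate, still filling and pouching at 17% RH, and record pressure against time. Expect higher peaks, with stored capsules firing later at similar pressure.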